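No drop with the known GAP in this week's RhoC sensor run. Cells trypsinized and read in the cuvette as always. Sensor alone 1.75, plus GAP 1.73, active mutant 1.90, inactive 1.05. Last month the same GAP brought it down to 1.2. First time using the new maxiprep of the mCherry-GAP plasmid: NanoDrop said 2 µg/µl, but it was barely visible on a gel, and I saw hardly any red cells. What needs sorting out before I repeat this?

Sort out the maxiprep first. The faint band and scarce red cells both suggest that you transfected far less GAP plasmid than you thought. Your active and inactive controls are well separated, so the sensor and readout are fine.

The likeliest culprit is RNA carryover, which the NanoDrop counts as DNA. Measure the prep with a dsDNA dye assay such as Qubit, or linearize a nominal 200 ng and run it beside the same amount of a trusted plasmid. A weak band with a low molecular weight smear points to RNA, while a high smear suggests genomic DNA. Include a diagnostic digest to confirm that it's the right construct.

If it's contaminated or low, remake it from a fresh colony with fresh antibiotic and RNase A. Mix gently during lysis, don't overload the column, and watch the isopropanol pellet, which is easily lost. Simply adding more of this prep would add more contaminant too. Leftover old prep or a transfection-grade miniprep will do in the meantime.

Before the full repeat, transfect one well at last month's sensor-to-GAP ratio and check the next day that most sensor-positive cells are also red, since the cuvette averages them all. Once they are, I'd expect a ratio near 1.2 again. Record this week's GAP sample as a failed transfection.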